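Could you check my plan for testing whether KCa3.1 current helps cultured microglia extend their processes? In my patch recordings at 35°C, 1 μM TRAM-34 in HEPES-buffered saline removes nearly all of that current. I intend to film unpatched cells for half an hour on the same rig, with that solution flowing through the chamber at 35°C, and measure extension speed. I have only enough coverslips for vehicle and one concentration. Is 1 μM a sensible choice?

Yes, use 1 μM. I would question a dose taken from patch recordings if it were going into culture medium, where a blocker can become much weaker within minutes, whether or not serum is present. You would then have to incubate it in that medium and measure block again before picking a concentration. But you will film in your recording saline, at your recording temperature, with the drug constantly renewed through the same tubing. Your existing measurements already describe the exposure these cells will get.

Film a baseline on each coverslip, then switch to TRAM-34 or to saline with a matching amount of solvent. Start the comparison once the wash-in time seen in your recordings has passed. Alternate drug and vehicle coverslips through the day, score the movies blind, and compare the change in speed with the coverslip as your unit.

If extension is unchanged and the confidence interval is narrow, you can take that as evidence against a substantial role for the current over this half hour.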